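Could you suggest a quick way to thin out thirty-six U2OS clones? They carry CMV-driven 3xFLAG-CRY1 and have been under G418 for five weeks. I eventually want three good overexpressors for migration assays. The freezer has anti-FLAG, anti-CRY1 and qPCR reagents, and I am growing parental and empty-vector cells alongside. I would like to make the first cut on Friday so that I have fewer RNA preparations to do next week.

Most people would start by dropping clones whose total CRY1 is no higher than parental, but even as a first cut this can lose good lines. CRY1 shuts down its own gene and the PER partners that shield it from degradation, so total protein may fall below parental despite tenfold more mRNA. How often this happens is unknown. On Friday, remove only clones lacking full-length FLAG-CRY1. Measure DBP mRNA in all the rest, including the faint ones, and choose three with repeatable repression beyond the scatter of your parental and empty-vector replicates.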